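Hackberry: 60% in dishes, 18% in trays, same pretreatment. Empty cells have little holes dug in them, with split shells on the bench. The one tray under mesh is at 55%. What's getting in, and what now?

Mice are almost certainly the culprits. Neat holes and split shells left on the spot are typical of them, and 55% under mesh shows that your pretreatment and mix are fine. Rats or squirrels usually dig more messily, while birds tend to scatter mix and pull seedlings. Flour dusted on the bench overnight will show tracks if you want confirmation.

Cover every tray today with 6 mm galvanised wire mesh, closed at the sides, fastened down and raised about 5 cm above the mix. Plastic netting gets chewed through. Set snap traps baited with peanut butter along walls and beside bench legs, inside boxes to protect birds and pets. Move benches away from anything climbable and store spare seed in metal tins. Wear gloves and wet any droppings with disinfectant before wiping them up.

Treat dug cells as lost, but keep undisturbed ones, which may still emerge. Start pretreating replacements now, since hackberry usually needs two to three months of moist chilling, and allow about two seeds per plant wanted. If seed is short, germinate it in dishes and plant as the root appears.

Leave the covers on until seedlings have true leaves, because mice also take fresh sprouts.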